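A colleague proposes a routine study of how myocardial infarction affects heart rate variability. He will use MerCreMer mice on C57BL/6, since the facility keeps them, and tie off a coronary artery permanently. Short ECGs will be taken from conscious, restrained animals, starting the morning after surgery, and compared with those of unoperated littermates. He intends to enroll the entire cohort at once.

The weakest point is choosing the line for convenience. Recorded this way, homozygous MerCreMer mice on C57BL/6 show little change in variability after infarction, so he could use every animal and find nothing. Their heterozygous 129/Sv hybrids show a fall of roughly 60–80% relative to unoperated controls.

Two smaller changes are needed. He should use shams, since unoperated littermates cannot separate infarction from surgery. He should also drop the first morning, when heart rate is slowed and surgery and buprenorphine cloud the reading. Days 3, 7, 14 and 28 would work.

Experience with this strain difference is mixed across labs, so enrollment should wait for his own comparison of infarcted and sham C57BL/6 mice. Old recordings or ten-minute ECGs on day 7 will do. If the standard deviation of RR intervals and the root mean square of successive differences clearly decline, he can proceed. If they do not, with infarcts verified and numbers adequate, he should next pilot C57BL/6 × 129 F1 hybrids and shams, planning for about half the infarcted mice to die.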